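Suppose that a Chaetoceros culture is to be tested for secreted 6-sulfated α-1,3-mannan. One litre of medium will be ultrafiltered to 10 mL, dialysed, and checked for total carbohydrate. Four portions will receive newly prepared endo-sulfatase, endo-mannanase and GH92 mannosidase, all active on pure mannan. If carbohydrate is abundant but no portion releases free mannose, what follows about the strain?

The reagents are validated in a clean solution but used in a crude one. Material that accompanies a target through preparation can disable the system that detects it. Some DNA extracts from blood cultures, for instance, rapidly ruin sequencing nanopores, probably through contaminant carryover.

Here the membranes retain other polymers along with any mannan. Active enzymes can do nothing at all in such exudate, possibly because other sulfated glycans bind them. All four portions would share that fault, and a producer could be classed as a non-producer.

The result would therefore be inconclusive. Enrich the mannan by anion exchange, starting with a 1.35 M NaCl wash and 2.5 M elution, and confirm the mannose-rich fraction by acid hydrolysis. Desalt and digest again, adding an exo-acting sulfatase, since the original three enzymes release mostly mannose-6-sulfate. Reserve "not detected" for a purified negative in which spiked mannan responds as it does in buffer.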